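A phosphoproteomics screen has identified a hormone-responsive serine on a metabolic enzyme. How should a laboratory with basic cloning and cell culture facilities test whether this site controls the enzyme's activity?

Compare wild type with a non-phosphorylatable mutant, with and without hormone, and ask whether the mutation removes the hormone's effect on activity. First confirm that hormone changes the endogenous enzyme's activity, sampling at about 0, 5, 15 and 60 minutes.

- Make tagged wild-type, alanine, glutamine and aspartate or glutamate constructs, and sequence each fully. Alanine is customary but can itself inactivate an enzyme, and glutamine, being polar, may preserve activity where it fails. Acidic substitutions often mimic phosphate poorly, so a negative result with them means little.
- Express them near endogenous levels in hormone-responsive cells, including an empty vector control. Deplete the endogenous enzyme if it forms oligomers with yours.
- Choose between alanine and glutamine before testing their hormone responses. Keep whichever has basal activity near wild type, at matched expression and with the vector signal subtracted.
- Serum-starve for about four hours, stimulate, and lyse cold with protease and phosphatase inhibitors.
- Immunoprecipitate and measure initial rates, normalized to recovered protein, in at least three independent experiments. Include substrate near or below the Km, since saturation can hide regulation.
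- Confirm phosphorylation with a Phos-tag gel or phosphospecific antibody, and test whether lambda phosphatase reverses the activity change after washing out the inhibitors.

The convincing result is a mutant that retains basal activity but loses the hormone response. One that is inactive throughout may just be misfolded, or resting activity may itself need the phosphate.

If you know the kinase, phosphorylating purified wild type and mutant gives a more direct test. If isolated enzyme shows no effect, examine localization and pathway flux in cells, ideally with a CRISPR knock-in.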